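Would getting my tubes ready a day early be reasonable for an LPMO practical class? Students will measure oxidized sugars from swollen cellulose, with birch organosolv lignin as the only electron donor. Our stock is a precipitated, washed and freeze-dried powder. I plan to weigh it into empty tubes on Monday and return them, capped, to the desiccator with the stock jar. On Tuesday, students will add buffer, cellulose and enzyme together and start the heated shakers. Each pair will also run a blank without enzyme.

Yes, that is a sensible way to prepare. Getting ahead becomes a concern when lignin waits with the cellulose in warm liquid before the enzyme is added. Specifically, wheat-straw lignin held with swollen cellulose for 24 hours at 50 °C gives less oxidized sugar as the sole donor for MtLPMO9. Reports vary by lab, which is why anyone preparing such a slurry should test it against adding lignin and enzyme together.

Your Monday tubes contain only dry powder, stored exactly as it would be in the jar. It gets no warm soak that might alter it, and it has no cellulose to coat. Your students will already be bringing unsoaked lignin, cellulose and enzyme together at the start, so you have no hold to test.

The washing used to make the stock is no reason to reject it, either. Birch lignin that has been precipitated from organosolv liquor, washed and freeze-dried still works as a donor after storage.

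Weigh out the tubes on Monday and run the class as planned.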